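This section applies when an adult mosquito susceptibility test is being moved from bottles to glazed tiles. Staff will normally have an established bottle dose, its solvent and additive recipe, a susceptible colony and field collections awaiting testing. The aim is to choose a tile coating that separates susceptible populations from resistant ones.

Recalibrate both adjuvant and insecticide whenever the recipe requires MERO.

1. Check the recipe. Pyrethroids, bendiocarb and pirimiphos-methyl in plain acetone transfer roughly by area. Neonicotinoids and flupyradifurone need MERO and can be 10–200 times less potent on tiles, so copied doses falsely suggest resistance.
2. Establish the MERO level, beginning at 2000 ppm with adjuvant-only tolerance controls. This comes first because modest changes can shift clothianidin's tile potency by tens of times.
3. Expose susceptible adults to fivefold dilutions spanning 500 to about 0.006 mg/m², since the evidence is too thin to justify a narrow range. Surface dose equals mg/ml multiplied by millilitres applied, divided by square metres coated.
4. Fill in the transition and repeat on fresh batches. These coatings are inconsistent, so verify that mortality levels off near 100%.
5. Double the dose that kills 99.9% to obtain a provisional discriminating dose. Keep MERO, volume and timings constant, because the calibration depends on them.
6. Include susceptible controls to reveal assay failure, and standard bottles for formal reporting, as tile doses remain unvalidated.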